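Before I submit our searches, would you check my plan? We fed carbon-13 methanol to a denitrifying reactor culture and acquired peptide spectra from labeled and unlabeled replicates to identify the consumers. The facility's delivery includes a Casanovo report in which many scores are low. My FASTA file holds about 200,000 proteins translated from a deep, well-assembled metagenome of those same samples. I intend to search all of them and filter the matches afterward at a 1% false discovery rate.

Wrong database entries have a special advantage when they were derived from the very spectra being searched. In a database made of de novo predictions, a misread sequence of the correct mass can take a spectrum away from the genuine peptide, and subsequent filtering cannot undo that. That is when you would admit only Casanovo scores above 0.99.

Your entries were all translated from DNA from the same samples. Nothing in the Casanovo report enters the search, so its doubtful sequences cannot compete, and your plan is sound.

Keep all the proteins, append common contaminants, and generate decoys. Run an ordinary tryptic search and accept matches at 1%, as you intended. Then pass the identifications to a tool such as MetaProSIP, using the unlabeled replicates as references where labeling is heavy. Link the labeled peptides to their source organisms through the metagenome, taking care with peptides shared among taxa, and confirm that the replicates agree. Restricting your file to proteins with high-scoring Casanovo support would simply throw away valid candidates, possibly including those of methanol consumers.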